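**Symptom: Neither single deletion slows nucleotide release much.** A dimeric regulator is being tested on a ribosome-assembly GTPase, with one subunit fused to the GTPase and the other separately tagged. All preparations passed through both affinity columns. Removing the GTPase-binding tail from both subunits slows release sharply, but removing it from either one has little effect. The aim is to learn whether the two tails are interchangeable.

**Possible cause:** One mutant may have come apart since purification. A tail can secure the whole complex through its grip on the GTPase, despite lying outside the dimer interface. Without the fused subunit's tail, the other subunit may leave and pair into wild-type dimers that stimulate release in trans.

**Decisive check:** Analyze all constructs by size exclusion with multiangle light scattering at assay temperature, preferably in assay buffer. Watch for free dimer and species around double the intended mass. Do not rely on elution volume, which flexible tails alter.

**Remedy:** Pool only early, stoichiometric fractions from the second column, gel-filter in the cold and assay without delay. Recheck the mass, since separation can recur.

**Interpretation:** Accept that either tail suffices only if both mutants stay intact without exchanging subunits. If just one does, base the assignment on it and describe the other as a mixture. Dissociation alone does not demonstrate rescue, so add increasing amounts of wild-type dimer to the double deletion and see whether release speeds up.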